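A population geneticist would ordinarily trust an expansion date whose model passes its fit test. But a single-expansion model can pass while ignoring one of two peaks in DNA differences, giving a misleading date.

Clinicians estimating dengue prevalence without confirmed diagnoses face something similar. Assuming that cases and non-cases each look alike across hospitals probably makes unrelated differences register as prevalence. Both methods hide a faulty assumption inside the answer.

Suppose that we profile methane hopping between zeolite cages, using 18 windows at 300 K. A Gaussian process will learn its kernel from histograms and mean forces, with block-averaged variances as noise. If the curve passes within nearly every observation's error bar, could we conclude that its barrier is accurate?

Agreement proves little when one ingredient is prescribed, because the others adjust to preserve it. Our prescribed ingredient is the noise, and the length scale adjusts, like the date or prevalence. As in peptide–membrane fits, it may collapse to follow kernel mismatch, leaving a close fit with a barrier wrong in either direction.

Prevalence can be settled by laboratory testing, but this noise must be inferred, since block averages miss mismatch. To test the suspicion:

1. Assign one unknown noise variance to histogram values and another to mean forces.
2. Sample both with length scale and amplitude, allowing noise well above sampling error.
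3. Average the profiles, see whether the barrier moves, and compare with weighted histogram analysis where sampling is good.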